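When does a good early result promise too much?

In pooled editing of essential bacterial genes, harmful variants can remain detectable after recovery, probably because surplus enzyme capacity delays the damage. They drop out over later generations, so early sequencing inflates tolerance.

In microfabrication, channels cast in a water-softening composite have excellent depth until soaking and heat sealing flatten them. Measuring the open channel inflates predicted flow. Both measurements stop short of the hardest requirement.

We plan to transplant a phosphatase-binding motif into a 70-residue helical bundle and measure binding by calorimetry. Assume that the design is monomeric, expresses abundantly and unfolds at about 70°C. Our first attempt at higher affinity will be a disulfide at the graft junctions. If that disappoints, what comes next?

Only one region is being repaired, because the rest passes inspection. Such inspections overrate performance when success depends on something they never test.

| Case | Reassuring sign | Untested requirement |
|---|---|---|
| Edited bacteria | Early detection | Sustained growth |
| Channels | Cast depth | Staying open after sealing |
| Bundle | Stable fold | Correct motif geometry |

We may therefore trust a faulty scaffold and wrongly blame the motif. Unlike the other cases, no later time point will expose the fault, so we must vary the structure and measure binding.

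Next, move the crosslink. A scaffold-only disulfide far from the motif can yield more than tenfold higher affinity and beat adjacent sites, probably by correcting helix placement. Such a site is not known to win usually, so it is a candidate to test. Join the far ends of the motif-bearing helices, separately tie the motif to the remaining helix, and compare both with the parent, treating neither as neutral.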